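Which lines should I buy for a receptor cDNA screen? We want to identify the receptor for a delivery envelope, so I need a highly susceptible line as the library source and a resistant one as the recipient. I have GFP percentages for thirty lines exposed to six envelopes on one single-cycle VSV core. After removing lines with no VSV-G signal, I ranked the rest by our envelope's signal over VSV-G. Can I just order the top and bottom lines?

A cell turns green only when the envelope gets the particle inside and the cell then expresses the core. VSV-G needs both events too. Your top line could therefore be ordinary for your envelope and simply bad at admitting VSV-G, while your best source could be among those you removed.

Rebuild the ranking from all thirty. Accept each line where at least one envelope reproducibly exceeds matched envelope-free background. From unsaturated wells with equal cell numbers, calculate m = −ln(1 − p), with p the positive fraction, and T = (m − m_background)/volume. Rank by log10(T_line/T_reference), using your envelope's stock on a fixed susceptible reference.

Take the source from the top. For the recipient, choose a line still negative for your validated stock at 72 hours but bright with some other envelope, whichever that is. Avoid lines dark with everything, since they might stay dark even after gaining the receptor.

Such entry blocks are inferred, and precedents are few, so check the recipient with a direct entry assay before committing a library.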